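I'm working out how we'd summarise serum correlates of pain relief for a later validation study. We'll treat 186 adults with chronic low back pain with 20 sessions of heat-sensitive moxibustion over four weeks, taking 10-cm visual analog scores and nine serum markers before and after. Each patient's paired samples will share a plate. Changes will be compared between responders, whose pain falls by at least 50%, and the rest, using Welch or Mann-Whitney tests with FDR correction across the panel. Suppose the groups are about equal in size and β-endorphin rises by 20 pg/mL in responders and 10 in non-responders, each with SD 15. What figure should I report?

I'm comparing two mean changes, so I first want to know whether anything besides pain response separates them. Baseline samples will have been stored four weeks longer, and β-endorphin can degrade, which could inflate both rises. That interval is the same in both groups, though, so it should largely cancel. Sharing a plate removes additive offsets within each patient. A calibration error of roughly 10% would still scale a change by 1 or 2 pg/mL, but it couldn't plausibly double the rise in responders scattered across plates.

I also wonder whether the 50% cutoff could create the difference. For another reasonable threshold to erase it, patients near the boundary would have to carry most of the effect. With a split near the median, a graded relationship is much likelier, and moving the line should alter the estimate only modestly. A plot against continuous pain change would show its shape.

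With about 93 per group, the standard error is 15 × √(2/93), or 2.2 pg/mL. That gives t of about 4.5 and p of about 0.00001, which comfortably survives correction across nine markers.

I'd report that β-endorphin rose by 10 pg/mL more in responders (95% CI about 5.7 to 14.3), a standardised difference of 0.67, alongside both group changes and the adjusted p value. That is a moderate association with pain relief, with considerable overlap between individuals, and a reasonable figure to take into validation.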